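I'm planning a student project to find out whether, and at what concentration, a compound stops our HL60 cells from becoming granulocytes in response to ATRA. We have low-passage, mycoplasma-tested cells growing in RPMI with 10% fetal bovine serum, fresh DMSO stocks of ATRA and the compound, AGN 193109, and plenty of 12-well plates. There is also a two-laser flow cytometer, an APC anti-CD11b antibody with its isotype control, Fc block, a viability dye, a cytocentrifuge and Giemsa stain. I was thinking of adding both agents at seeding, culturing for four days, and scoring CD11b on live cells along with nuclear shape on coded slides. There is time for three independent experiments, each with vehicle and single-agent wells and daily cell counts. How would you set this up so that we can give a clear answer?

Your design should give a clear answer, provided that less CD11b really means less differentiation. The likeliest impostor is toxicity, since a compound that kills maturing cells leaves immature survivors. Your daily counts, viability dye and compound-only wells should reveal that, including toxicity that appears only with ATRA. An effect on CD11b expression alone would show up as disagreement with the coded slides. Compound fluorescence is unlikely in the APC channel, and isotype staining of treated cells would expose it.

The wells could also differ in solvent and crowding. DMSO itself differentiates HL60, but at around 1%, well above what you need. Vehicle cells will outgrow maturing ones, but ordinary low-density seeding should keep them healthy for four days. By then you should see clear CD11b induction, although probably more indented and band-shaped nuclei than fully segmented ones, so those should count as maturing.

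The ATRA dose matters more. If your compound competes with it, the customary 1 µM could hide real inhibition. I cannot tell whether it acts that way, but 100 nM should still give a measurable response while being easier to block. Any inhibitory concentration you report will apply to that ATRA dose.

Seed at about 75,000 cells per ml and add seven threefold dilutions of the compound, from around 10 µM if solubility allows, with and without 100 nM ATRA. Include vehicle, ATRA alone, and ATRA plus 1 µM AGN 193109 to show what a real block looks like, all at the same DMSO concentration of 0.2% or less. Score on day four as planned, and fit the percentage of live cells positive for CD11b to obtain an IC50 from each of the three experiments. You can call it a block at concentrations where CD11b and nuclear shape both approach vehicle values while viability and live counts hold up against ATRA alone.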